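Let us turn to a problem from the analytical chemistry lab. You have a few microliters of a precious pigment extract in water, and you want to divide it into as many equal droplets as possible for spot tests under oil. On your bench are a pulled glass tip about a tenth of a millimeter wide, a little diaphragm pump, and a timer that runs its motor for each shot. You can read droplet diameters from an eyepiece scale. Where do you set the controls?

Push hard, and push briefly. Choose full pressure and ten milliseconds, and leave out any restrictor. Take off a millisecond or two at a time until repeated shots turn unreliable, then go back one step.

Why not be gentle? Your pump must get moving and overcome surface tension before anything emerges. That is probably why weak settings need longer pulses, and why they can cost you about half your droplets. Hope for around 25 nanoliters each, but the evidence is narrow, so check your own volumes with πd³/6.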